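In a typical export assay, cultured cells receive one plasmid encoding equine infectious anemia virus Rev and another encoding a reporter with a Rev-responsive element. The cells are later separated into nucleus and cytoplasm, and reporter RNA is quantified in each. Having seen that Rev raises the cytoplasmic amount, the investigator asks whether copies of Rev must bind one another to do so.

For RNA to leave by this route, Rev must reach the nucleus, bind the response element, assemble as far as that RNA requires, and engage CRM1. Failure anywhere lowers the same readout, and the design follows from that.

First, a mutant tests assembly only if the other steps survive. Unmodified L95D loses nuclear localization too, so it gives almost nothing even on RNAs that need little assembly. Fuse an SV40 nuclear localization signal (NLS) to the C-terminus of full-length L95D, or use E109K, finding both positions by alignment. Both substitutions spare RNA and CRM1 binding, at least in lysates. L95D-NLS assembles very poorly, so its success is good evidence of tolerance, but its incomplete relocalization makes modest losses ambiguous. E109K localizes normally, so its failure is easier to attribute, but residual self-association can mask dependence. Other residues at 109 are not interchangeable with lysine.

Second, the need for assembly tends to grow with the RNA, so count its length including retained introns. Expect E109K to falter by roughly five kilobases with the env-region element, but by little over one with the gag-region element. No single threshold applies, and a verdict belongs only to the transcript tested. To probe length, extend the RNA without altering its protein product or single functional element.

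Third, these premises must hold in your cells. Establish localization by immunofluorescence and self-association by proximity ligation or co-immunoprecipitation of differently tagged copies. A short Rev-dependent control should work and a long one should suffer, while failure of both suggests a general defect. Wild-type Rev with the same NLS controls for the fusion.

Fourth, stranded RNA probably decays, shrinking the denominator of a cytoplasmic-to-nuclear ratio. Therefore compare cytoplasmic, nuclear and total amounts across Rev doses, against wild type and no Rev for each transcript. Dependence is supported when the reporter's deficit clearly exceeds the short control's.

The evidence is limited to two largely overexpressed mutants, and length may stand in for inhibitory element number. Preserved export does not establish monomeric action, and luciferase reporters and other Rev proteins remain untested.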